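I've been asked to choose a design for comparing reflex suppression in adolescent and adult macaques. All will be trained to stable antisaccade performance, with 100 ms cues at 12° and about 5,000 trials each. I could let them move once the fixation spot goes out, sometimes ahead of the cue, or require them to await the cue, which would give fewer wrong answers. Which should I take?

Unequal mastery of the task is the obvious worry, but training everyone to stable performance addresses that as well as either design could.

What separates the options is when responses get made. If a disturbance is brief, a procedure that encourages waiting lets it pass unobserved, and the remaining failures mostly have other causes. Here the disturbance is the cue's pull, which in macaque gap tasks is strongest for saccades launched about 100 ms after onset. Monkeys taught to wait would mostly move after 150 ms. I would underestimate capture, and might call a difference in rule lapses a difference in suppression.

I'll take the first design, but its averaged accuracy would still confound capture, lapses and timing. So I'll mix 100 ms and occasional 200 ms gaps with zero-gap and overlap trials, retain the guesses, and plot each animal's accuracy against cue-to-saccade time in sliding 30 ms bins. Not every lab finds the same pattern, so my pilot must check for a dip and for good coverage of 70–170 ms. Recovery to 75% correct will be my primary score, with lapses measured only after each group's curve flattens.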